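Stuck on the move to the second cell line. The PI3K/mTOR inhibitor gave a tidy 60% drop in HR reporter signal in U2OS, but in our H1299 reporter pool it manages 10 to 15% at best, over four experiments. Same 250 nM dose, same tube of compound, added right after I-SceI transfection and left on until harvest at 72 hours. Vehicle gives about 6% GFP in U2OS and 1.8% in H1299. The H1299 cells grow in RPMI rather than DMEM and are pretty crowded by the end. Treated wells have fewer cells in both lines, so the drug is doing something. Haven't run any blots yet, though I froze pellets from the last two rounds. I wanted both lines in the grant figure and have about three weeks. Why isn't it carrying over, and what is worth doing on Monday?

My best bet is crowding. Dense H1299 vehicle wells lose S/G2 cells and do less HR, while the thinner treated wells keep cycling, which shrinks the difference. Next, 250 nM may inhibit the pathway less completely in H1299, since fewer cells doesn't prove full inhibition. Finally, the difference may be real, or the U2OS drop may largely reflect G1 arrest. Less likely explanations are the medium or the drug raising background GFP, which could hide a drop from only 1.8%.

On Monday, I'd start these:

- Blot the pellets for phospho-AKT S473, phospho-S6, phospho-4EBP1, their totals and RAD51. Persistent phosphorylation argues for more drug or daily replenishment, while low signals in vehicle suggest overgrowth.
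- Seed H1299 for transfection, then split one transfected batch into your usual density and a third of it. Test vehicle, 250, 500 and 1,000 nM, with U2OS alongside.
- Include a transfection marker, RAD51 siRNA as a positive control, drug and vehicle wells without I-SceI, and parallel EdU wells for both lines. Aim for 500 green events in vehicle samples with I-SceI.

If the drug alone raises GFP appreciably, remeasure with a pre-cut, non-replicating HR reporter plasmid, normalised to intact plasmid under each treatment. If sparse cells respond, use week two for replicates. If only higher doses work, be cautious, because some of these compounds also inhibit ATR, ATM and DNA-PK. If neither helps, try a 24-hour pretreatment to let repair proteins decline.

Should HR hold up despite good inhibition and unchanged background, show both lines with the blot and describe the effect as cell line dependent.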